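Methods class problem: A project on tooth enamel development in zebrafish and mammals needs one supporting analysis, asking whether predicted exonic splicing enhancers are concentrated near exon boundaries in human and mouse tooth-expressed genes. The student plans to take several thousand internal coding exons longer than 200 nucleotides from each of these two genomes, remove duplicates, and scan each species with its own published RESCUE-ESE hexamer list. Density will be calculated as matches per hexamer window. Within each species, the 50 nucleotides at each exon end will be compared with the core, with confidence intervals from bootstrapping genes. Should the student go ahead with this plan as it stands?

I start with what survives selection. Keeping internal coding exons removes untranslated sequence and ensures that both ends are real splice boundaries. Requiring more than 200 nucleotides discards most exons, so the result will describe long ones, but it also guarantees a core of over 100 nucleotides that cannot overlap the ends. Removing duplicates stops an exon shared by several transcripts from being counted repeatedly.

Next the sequences become hexamer matches. The human and mouse lists differ, so raw densities would not be comparable between species, but each contrast stays within one species and uses one list. Zebrafish appears in the wider project, yet no fish sequence is being scanned with a mammalian list. Could the lists build in the answer? RESCUE-ESE selected hexamers for enrichment in exons over introns and in exons with weak over strong splice sites. Position within the exon was not the criterion, so I see no serious circularity.

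The matches then become densities. A 50-nucleotide end holds 45 complete windows and the core holds more, which dividing by windows handles. The splice-site consensus constrains a few terminal bases, but these touch only about three of those 45 windows, too few to worry me much. Base composition and codon usage may differ between ends and cores, and repetitive enamel proteins have unusual sequences. Composition would matter for a claim that selection on splicing caused the pattern, but the question is only where predicted enhancers lie, and a handful of odd genes should carry little weight among several thousand exons.

Finally the densities are pooled. Overlapping hexamers and exons from the same gene are correlated, but resampling whole genes keeps those dependencies together, so the intervals should reflect them.

I find no risk likely to mislead this descriptive, supporting analysis. The student should go ahead as planned.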